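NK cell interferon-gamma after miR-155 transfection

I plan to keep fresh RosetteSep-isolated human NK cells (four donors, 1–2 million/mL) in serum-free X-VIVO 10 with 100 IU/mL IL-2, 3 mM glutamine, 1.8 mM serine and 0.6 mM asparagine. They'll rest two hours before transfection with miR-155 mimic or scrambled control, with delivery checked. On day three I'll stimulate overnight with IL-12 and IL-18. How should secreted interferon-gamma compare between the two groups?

Let's start with the direction the biology predicts. In human NK cells, miR-155 represses SHIP1, a phosphatase that restrains PI3K signalling. With less of that brake, the cells make more interferon-gamma in response to IL-12 and IL-18. We then need to ask whether anything in the comparison could erase that advantage.

Our scrambled arm will not stay low in miR-155, because IL-12 and IL-18 induce the endogenous microRNA, and IL-2 may raise it somewhat beforehand. That background doesn't necessarily cancel, since repression can saturate and the control could partly catch up. To abolish the difference, though, it would have to catch up early in the stimulation. The mimic has a three-day head start in lowering SHIP1, and fresh NK cells divide little over that period, so it should not be diluted away. We expect a narrower gap, especially if this powerful cytokine pair pushes secretion near its ceiling, but no reversal.

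What else differs? The medium, amino acids, IL-2 and transfection stress are shared. Nutrient shortage could cap the more active arm preferentially, but these supplements are ample for a short culture of mostly small, slowly dividing cells. Cell number is less certain to cancel, because miR-155 can influence survival and growth, and a supernatant sums the output of every cell. That should be a modest effect over three days, and we can remove it by replating equal numbers of live cells before stimulation.

We should therefore expect more secreted interferon-gamma with the miR-155 mimic than with scrambled control. As a rough estimate, the increase will be some tens of percent to about twofold, with donors differing much more in absolute output than in direction. We should compare each donor with their own control and dilute the supernatants into the assay's range, since concentrations will be high. The plan is sound as it stands.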